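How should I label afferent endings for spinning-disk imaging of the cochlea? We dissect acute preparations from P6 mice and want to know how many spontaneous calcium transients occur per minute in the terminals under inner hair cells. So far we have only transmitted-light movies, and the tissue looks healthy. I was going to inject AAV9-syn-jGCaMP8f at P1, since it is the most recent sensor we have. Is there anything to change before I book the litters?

**Best answer:** Replace the injection with a transgenic line, either Snap25-GCaMP6s or NeuroD1-Cre crossed to Cre-dependent GCaMP6f. For a baseline rate, having enough indicator in the terminal matters more than its generation.

These endings are tiny, and a few days of viral expression appears to leave them too dim for small transients to clear the noise. With two-photon imaging in live pups, expect that route to give about a tenth of the transgenic rate. Your camera also depends on photon counts, although the size of the loss in explants is uncertain, and weak expression has not been isolated as the cause.

Record at least five minutes per field and calculate ΔF/F0 = (F − F0)/F0, with F0 as baseline fluorescence. Count peaks above twice the trace's standard deviation and wider than 200 ms at half maximum, then divide by recording time. Plot each terminal's rate against its resting brightness and noise. If dim terminals look quieter, suspect missed events. Should you still want the virus, compare it with transgenic tissue on your own microscope first.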